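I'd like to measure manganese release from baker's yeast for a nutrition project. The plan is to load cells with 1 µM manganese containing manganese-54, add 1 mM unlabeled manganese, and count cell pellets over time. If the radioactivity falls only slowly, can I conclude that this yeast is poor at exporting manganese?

That conclusion could blame the yeast for an effect of your chase. In buffer, zinc-replete, plasmid-free *Cupriavidus metallidurans* shows about 40% slower initial net radiozinc loss with 1 mM zinc than with 0.1 mM. This isn't established for yeast or manganese, so test your dose.

Divide one loaded culture between 1 mM and 0.1 mM manganese, both far above your tracer, and follow the fraction of label remaining. If 1 mM consistently leaves more, try 0.1 mM first, and describe your result as net release at the concentration used.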